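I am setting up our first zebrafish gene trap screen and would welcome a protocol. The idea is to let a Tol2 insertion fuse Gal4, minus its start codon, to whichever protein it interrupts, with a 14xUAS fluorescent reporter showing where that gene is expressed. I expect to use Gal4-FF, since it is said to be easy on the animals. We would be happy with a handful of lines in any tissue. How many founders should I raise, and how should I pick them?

Use Gal4-VP16, and plan on about seven preselected founders per line, or around 35 for five lines. Gal4-FF gives a third of that yield at best in this design, so a small screen can fail entirely. It probably switches on the reporter too faintly to reveal trap events. Gal4-VP16 is toxic when overexpressed, but even intensely fluorescent trap lines can show no overt larval defects.

You can run the screen as follows.

1. Inject one-cell embryos with 25 pg each of plasmid and Tol2 transposase mRNA.
2. Examine them at three days and raise the brightest 20–30% of survivors.
3. Mate the adults to a UAS reporter line of a different color.
4. Keep patterns that appear in both colors. A pattern confined to the vector's color marks an enhancer trap.

Before raising fish with any weaker activator, sequence its vector and inject it beside the Gal4-VP16 version, with and without transposase. Check that the latter groups are dark, and compare the rest at three days under identical imaging settings. Otherwise, simply order the Gal4-VP16 construct.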